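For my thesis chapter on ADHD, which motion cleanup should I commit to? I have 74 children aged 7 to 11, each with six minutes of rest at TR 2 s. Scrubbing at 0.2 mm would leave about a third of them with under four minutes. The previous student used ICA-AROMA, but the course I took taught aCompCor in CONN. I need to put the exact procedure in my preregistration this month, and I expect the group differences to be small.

I'd commit to non-aggressive ICA-AROMA plus white matter, CSF and global signal regression. It controls motion well without costing you a third of your sample, probably including the most symptomatic children. aCompCor alone tends to do less well in high-motion data.

Preregister this order: drop non-steady-state volumes, realign and normalise, smooth at 6 mm, and run AROMA before any temporal filtering. Then extract the three nuisance signals from the cleaned data, using eroded tissue masks, and regress them jointly with a 0.008 to 0.08 Hz filter. Exclude children with mean framewise displacement (FD) above 0.5 mm or any jump above 5 mm. State the FD formula and software versions, and covary mean FD, age and sex.

AROMA's ICA starts randomly, so a small group difference may shift between runs, and fixing the seed just repeats one arbitrary draw. Preregister ten repetitions from the ICA through to the group test, with different recorded seeds, and report the mean effect and its range.

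Name two sensitivity analyses: one without global signal regression, which can alter group differences, and one excluding mean FD above 0.25 mm. Report motion and exclusions by group. If AROMA misclassifies badly on a few pilot scans, checked blind to diagnosis, use CONN's aCompCor with five components per tissue, 12 motion parameters and scrubbing at 0.5 mm. Settle that before you submit.

With two groups of 37, you have 80% power only for about d = 0.66, before exclusions. Preregister just a few connections and emphasise confidence intervals.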